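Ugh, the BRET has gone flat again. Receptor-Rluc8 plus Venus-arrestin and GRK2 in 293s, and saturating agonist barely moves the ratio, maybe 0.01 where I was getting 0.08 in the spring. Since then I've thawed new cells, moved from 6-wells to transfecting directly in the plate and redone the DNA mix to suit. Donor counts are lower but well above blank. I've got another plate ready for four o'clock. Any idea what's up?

My bet is that the new mix or in-plate transfection has left you short of Venus-arrestin or GRK2. Lower donor counts alone shouldn't flatten the ratio, but too little acceptor per receptor will.

Before four, read Venus by direct excitation in a few wells, against untransfected cells, and compare Venus per donor count with any spring data at matching settings. Make fresh agonist too. On the run, use 5 µM fresh coelenterazine h and follow agonist and vehicle wells for 20 minutes at 37°C.

- If Venus per donor is down, suspect the mix, which today's plate can't escape. Restore the spring proportions, scaled about thirtyfold down per well, or titrate receptor to arrestin at 1:4, 1:10 and 1:20. Check that GRK2 kept its share, and dilute stocks to avoid pipetting under 1 µl.
- If both are down equally and few cells are green, suspect the transfection. Recheck reagent per µg DNA and cell density.
- If expression looks normal, suspect GRK2 or the new cells. Restore GRK2, give the cells a few passages and test for mycoplasma.

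Today, also set up the spring 6-well protocol with the new cells, old mix beside new, and replate tomorrow. If only the old mix works, it's the recipe. If both work, it's the in-plate step. If neither does, thaw another vial.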